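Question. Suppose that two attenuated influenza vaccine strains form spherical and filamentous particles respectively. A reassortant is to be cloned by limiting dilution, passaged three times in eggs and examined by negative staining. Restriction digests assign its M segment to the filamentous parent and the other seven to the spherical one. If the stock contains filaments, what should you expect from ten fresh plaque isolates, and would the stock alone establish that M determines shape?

Model answer. The argument treats a population as one genotype, although it was separated only statistically and inspected at only a few positions. Such a population can descend from more than one founder, and an assay that amplifies unevenly or depends on faint bands can report just one of them. Changes between the inspected positions go unseen altogether.

The filaments could therefore come from the stated genotype, from a second reassortant in the tube, or from a mutant. M would receive the credit in every case. If the stock is pure, the ten isolates should agree, but the digests cannot promise that. Isolates that differ in shape would suggest a mixture, while agreement would leave a founder's mutation possible.

The stock alone is insufficient. Influenza reassortants cloned by dilution and typed by digestion sometimes retain both parental versions of a segment, probably through shared seeding and missed bands. The minority can be visible by Sanger sequencing, which generally needs about 15–25%. Amino acid differences from the parents are also common.

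Sequence all eight segments from the passage examined, alongside both parental stocks, and read the raw traces wherever the parents differ. Genotype the plaque isolates as well as imaging them. Credit M once shape follows it in verified clones from independent crosses and in the reciprocal genotype.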